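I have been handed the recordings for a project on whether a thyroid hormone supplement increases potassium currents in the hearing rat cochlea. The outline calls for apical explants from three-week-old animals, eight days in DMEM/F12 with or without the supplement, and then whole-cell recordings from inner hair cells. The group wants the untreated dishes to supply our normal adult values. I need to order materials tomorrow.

I cannot assume those controls will stay adult. Gerbil inner hair cells remain recordable for eight days, yet ordinary medium costs them their fast BK current by about day 5, and immature I_K1 returns, reaching around 100 pA by day 8. Millimolar calcium shuts off most of the resting transducer current that maintains maturity. I will order HEDTA, start near 2.2 mM, and verify about 40 µM free calcium, resembling endolymph, to retain more BK. The evidence is sparse and from gerbils, so I will pilot rat survival and compare both currents with acute tissue.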